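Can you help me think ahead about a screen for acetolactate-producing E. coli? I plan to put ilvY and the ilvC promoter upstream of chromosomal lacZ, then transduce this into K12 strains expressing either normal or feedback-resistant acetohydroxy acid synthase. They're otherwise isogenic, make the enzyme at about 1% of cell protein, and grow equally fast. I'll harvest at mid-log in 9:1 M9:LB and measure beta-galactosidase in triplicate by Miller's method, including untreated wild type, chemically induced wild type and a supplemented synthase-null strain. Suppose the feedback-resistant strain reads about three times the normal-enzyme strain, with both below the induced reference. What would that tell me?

If the threefold difference proved misleading despite good controls, the likeliest hiding place would be between promoter activation and measured enzyme activity. The wild-type and null controls show that the reporter responds to inducer, but cannot show that the two production strains make beta-galactosidase equally efficiently. Differences in ribosome supply, RNA polymerase availability or mRNA stability could alter output without any change in acetolactate.

To explain this result, however, those differences would have to triple expression per unit of cell mass. The strains are isogenic apart from the synthase allele, carry the same modest protein burden, use the same chromosomal reporter and are harvested at the same stage while growing equally fast. A global shift that large would be very hard to reconcile with unchanged growth. Small effects are possible, but a threefold artefact is unlikely, and a constitutive reporter control is not needed to interpret it.

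The other blind spot is inducer identity, since IlvY responds to both acetolactate and acetohydroxybutyrate, and the synthase can make either. This limits chemical specificity, but both signals would reflect greater synthase activity. With pyruvate abundant and no added threonine supplement or 2-ketobutyrate beyond what the dilute LB provides, acetolactate is the likely main contributor. Valine from the LB and from biosynthesis should restrain the normal enzyme, giving a direct reason for the alleles to differ.

The result would therefore indicate that the feedback-resistant enzyme maintains a larger intracellular acetohydroxy acid pool, most likely mainly acetolactate, and that the reporter can distinguish the two strains. Readings below the induced reference suggest room to detect stronger producers. Three times the Miller units need not mean three times the concentration or flux, because induction is nonlinear and IlvC consumes the inducer, but the ranking is sound and supports going ahead with the screen.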